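An alteration aimed at one function can disable another that depends on the same part.

Replacing one cysteine in bacterially produced AMPK, an energy-sensing enzyme, also abolishes a self-added phosphate that stabilises its drug pocket, possibly because oxidation of that cysteine drives the modification. A working enzyme can then seem unresponsive to drugs.

In a bacterial kinase, swapping tail tyrosines for phenylalanine prevents their phosphorylation but probably also breaks a contact between subunits. The mutant can act like the phosphorylated protein, reversing the apparent effect on polysaccharide production.

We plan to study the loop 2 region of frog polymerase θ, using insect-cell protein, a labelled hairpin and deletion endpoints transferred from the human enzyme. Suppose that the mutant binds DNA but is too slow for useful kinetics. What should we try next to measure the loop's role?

The parts match as follows.

| Case | Intended loss | Possible extra loss |
|---|---|---|
| AMPK | Cysteine | Stabilising phosphate |
| Bacterial kinase | Phosphorylation sites | Subunit contact |
| Polymerase | Flexible loop | Primer contact |

Simply adding enzyme could yield kinetics that overstate the loop's importance. In fish, this deletion also binds normally, but removes a primer-positioning arginine at its edge. Restoring that residue rescues hairpin extension.

Test this in frog with an interior deletion, an arginine add-back and an arginine-to-alanine mutant, each titrated a thousandfold beside wild type. If the first two work and the third is impaired, the hinge explains the slowness.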